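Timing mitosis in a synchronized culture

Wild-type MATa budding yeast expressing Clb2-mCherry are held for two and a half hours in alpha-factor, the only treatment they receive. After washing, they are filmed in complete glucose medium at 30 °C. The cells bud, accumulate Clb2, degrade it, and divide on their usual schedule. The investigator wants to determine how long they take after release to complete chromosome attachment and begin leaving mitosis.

The start of Clb2 decline is a suitable marker here. It becomes misleading when cells emerge from a long exposure to a microtubule poison such as nocodazole. Those cells must recapture detached kinetochores, which can take up to an hour, and APC/C often switches on while Mad2 is still localized. Distinguishing that slippage from checkpoint satisfaction requires a Mad2 reporter in the same cell.

Alpha-factor, however, holds cells in G1 and leaves their microtubules intact. The ensuing mitosis is unperturbed, with attachment normally completed before APC/C activation, so the ordinary analysis applies and no second reporter is needed.

Subtract the background and average the mCherry signal over each mother and its bud. Smooth the trace, locate the beginning of the sustained fall, and measure its time from release. Report the median and spread as the onset of Clb2 degradation, by which point attachment can reasonably be taken as complete. Because cells leave a pheromone block at slightly different times, also give the interval from bud emergence to onset.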